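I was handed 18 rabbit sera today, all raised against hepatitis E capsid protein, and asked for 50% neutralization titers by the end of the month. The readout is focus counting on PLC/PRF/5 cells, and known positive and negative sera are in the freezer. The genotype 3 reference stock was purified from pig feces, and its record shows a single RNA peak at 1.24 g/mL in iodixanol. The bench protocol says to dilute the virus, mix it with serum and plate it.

My first question is whether antibodies can reach the capsid. Virus from culture supernatant generally carries a membrane that makes positive sera look negative. That holds even for ORF3-null virus from PLC/PRF/5 cells, so with such a stock I would need 1% sodium deoxycholate for 2 hours at 37°C, followed by ultrafiltration.

This stock came from feces, though. Bile removes the membrane before the virus is shed, and the single dense peak agrees with that. There is no envelope to remove, so I will follow the bench protocol.

1. I will titrate a thawed aliquot on the same PLC/PRF/5 cells used for the assay. The dose needs to be in focus-forming units, since RNA copies do not tell me how much is infectious.
2. I will heat-inactivate the sera at 56°C for 30 minutes and make fourfold dilutions in replicate, including the known positive and negative sera.
3. I will mix each dilution with about 100 focus-forming units and incubate for 1 hour at 37°C. A pilot plate with the controls will show whether that dose is countable and the positive serum gives a proper curve.
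4. I will transfer the mixtures to the cells, with virus-only and uninfected wells on every plate.
5. After our usual incubation, I will fix the cells, stain for capsid and count foci, checking that the monolayers are intact at the highest serum concentrations.
6. I will calculate percent neutralization as 100 × (1 − mean foci with serum ÷ mean foci without serum).
7. I will fit each curve and report the reciprocal dilution giving 50% neutralization. Any serum still above 50% at the last dilution gets a longer series.

My report will name the source of the virus and describe the results as anti-capsid activity against naked particles, without claiming protection against the enveloped form found in blood.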